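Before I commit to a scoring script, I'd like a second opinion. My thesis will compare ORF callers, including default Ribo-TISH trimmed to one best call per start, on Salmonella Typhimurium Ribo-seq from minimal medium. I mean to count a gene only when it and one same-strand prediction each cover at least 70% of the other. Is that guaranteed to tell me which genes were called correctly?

It will reliably exclude the short nested fragments that Ribo-TISH often produces in this setup. Any-overlap scoring credits those, and stop matching credits all the in-frame ones. However, 70% is a working convention, and it neither repairs calls nor proves that their starts are exact.

Add a shared-stop requirement if you need the right frame. Also score at 1% and 90%, and examine genes passing only at 1% for truncated calls. Then go ahead with your rule, describing the result as genes recovered at 70% reciprocal overlap.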